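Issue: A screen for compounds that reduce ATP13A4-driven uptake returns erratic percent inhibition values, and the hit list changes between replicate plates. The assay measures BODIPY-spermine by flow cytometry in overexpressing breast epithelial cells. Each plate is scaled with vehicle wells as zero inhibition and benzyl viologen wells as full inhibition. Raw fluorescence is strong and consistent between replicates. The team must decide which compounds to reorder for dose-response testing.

Diagnosis: Inspect the raw values of the two controls. If they nearly coincide, the normalization divides by little more than noise. Benzyl viologen works against native polyamine uptake in certain cells, but uptake from overexpressed ATP13A4 can be untouched by it.

Action: Hold the order and rebuild the controls.

1. Make the reference inhibitor MGBG, or methylglyoxal bis(guanylhydrazone), a competing substrate. Apply it at 10 µM, 30 minutes ahead of a two-hour incubation with 1 µM probe.
2. Define the floor with cells expressing inactive ATP13A4 D486N, since MGBG may leave some transport running.
3. Shortlist compounds provisionally from existing raw signals relative to vehicle, then retest them on wild-type, mutant and parental cells.
4. Using background-corrected means, calculate percent inhibition as 100 × [1 − (wild-type compound − mutant compound)/(wild-type vehicle − mutant vehicle)].
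5. Reorder compounds that inhibit reproducibly without harming viability.

Limits: MGBG shows that the assay can detect reduced uptake, but it is not selective and can harm overexpressers. It has support from only one overexpression background, so compare both reference drugs on a pilot plate.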